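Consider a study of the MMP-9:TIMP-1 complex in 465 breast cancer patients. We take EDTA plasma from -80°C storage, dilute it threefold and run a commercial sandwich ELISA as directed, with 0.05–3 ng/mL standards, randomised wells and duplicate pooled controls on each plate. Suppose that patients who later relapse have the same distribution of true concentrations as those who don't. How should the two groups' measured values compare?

The sandwich ELISA captures one partner of the complex and detects the other, so signal rises with the amount of intact complex. We read that signal against the standards and multiply by three, giving a working range of 0.15–9 ng/mL in the original plasma.

At only threefold dilution, we might wonder whether other plasma components suppress or inflate the signal relative to the standards. To separate the groups, though, that interference would have to differ systematically between women who later relapse and those who don't. Both groups supply the same type of plasma, diluted and assayed identically, and we have no reason to expect such a difference. A common bias would shift both together, while variation between individual samples would add scatter to both. Randomising the wells likewise keeps position effects from tracking outcome, and the pooled controls let us follow plate drift.

We therefore expect the measured distributions to match, with similar medians and spreads and only chance differences. Measured complex should show no real association with relapse.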